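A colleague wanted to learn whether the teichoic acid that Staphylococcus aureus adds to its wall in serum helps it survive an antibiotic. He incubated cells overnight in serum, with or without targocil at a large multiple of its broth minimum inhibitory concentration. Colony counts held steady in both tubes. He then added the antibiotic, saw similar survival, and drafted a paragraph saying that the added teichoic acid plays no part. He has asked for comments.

Measure the teichoic acid in the treated cells, and do it alongside inhibitors of a different step. The paragraph assumes a block that has not been shown. Targocil acts on export, and in nondividing cells in serum it can leave D-alanylated polymer above broth levels even at 128 µg/ml. Inhibiting the first enzyme, TarO, can prevent that rise. Similar survival may therefore mean only that both tubes accumulated polymer.

The repeat should have five groups: exponential broth cells, serum alone, and serum containing targocil, tarocin A1 or tunicamycin. Start tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml. Keep the drugs present for the whole incubation and draw all serum from one batch. Look for agreement between the two TarO inhibitors, since tunicamycin can affect peptidoglycan synthesis as well.

Retain the colony counts. They establish that a dose is sublethal, although they cannot show that it works when the untreated cells are not multiplying either.

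Make extracts from equal cell numbers. Quantify the polymer by native polyacrylamide electrophoresis with alcian blue, and its D-alanine by enzymatic assay. Express each as the share of the increase that remains, (inhibitor − broth)/(serum − broth). Accept a treatment when both values are close to zero, and otherwise adjust the dose or replace the compound.

Then repeat the antibiotic challenge with all groups in serum, broth-grown cells included, so that protein binding is matched. Measure peptidoglycan by dry weight or fluorescent D-amino acid incorporation before assigning any effect to teichoic acid.

If survival is unchanged after a confirmed block, he can say that the increase is unnecessary. The polymer already present could still matter, so a gene deletion might give a different answer.

The difference between these inhibitors is unexplained and has little testing across strains, doses or incubation times. His extracts will show whether it holds for his cells.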